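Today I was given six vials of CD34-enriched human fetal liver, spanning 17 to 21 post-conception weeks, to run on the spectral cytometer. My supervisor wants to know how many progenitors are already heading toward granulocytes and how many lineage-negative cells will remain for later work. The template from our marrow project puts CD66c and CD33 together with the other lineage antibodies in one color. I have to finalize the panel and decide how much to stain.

I should give CD66c and CD33 their own colors and see where they fall among stem cells before excluding anything. Both stain fetal liver CD34+ cells broadly at these ages, perhaps a majority. Marrow expectations could make me overcall commitment and promise far too many negative cells, and a pooled channel would hide which antibody was responsible.

My pilot will separate the other lineage antibodies too. It needs CD34, CD38, CD45RA, CD90 and CD49f, with CD201 and GPI-80 if they fit. I will use Fc block and run adult blood mononuclear cells for scale. Fetal fluorescence-minus-one tubes will set my gates. I must resist placing a gate just above the main peak, since that peak could be real staining.

After unmixing, I will use asinh(x/cofactor) and pick a cofactor that does not split the background. Every sample will contribute equally many live singlets to a joint UMAP. Any fetal cluster drawn from only one donor needs a closer look.

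Then I will find the CD34+CD38−CD45RA− cells where the stem markers line up, overlay each lineage marker and check conventional plots donor by donor. Continuous staining calls for intensities as well as percentages.

The number that matters most is phenotypic stem cells excluded divided by total phenotypic stem cells. Unless it is negligible, CD66c and CD33 stay out of our dump channel and any purchased depletion mix.

For input, I need events/(frequency × viability × purity × recovery), using my smallest gate. I will count double negatives directly in case the markers track together. If they were 2%, then 1,000 events at 0.8 viability, 0.9 CD34 purity and 0.5 recovery would require about 140,000 cells.

That frequency is only a placeholder, because the evidence is sparse and qualitative. Surprising staining means revisiting titration and unmixing and trying a second clone. I will report phenotypes, leaving commitment and engraftment to functional tests on sorted cells.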